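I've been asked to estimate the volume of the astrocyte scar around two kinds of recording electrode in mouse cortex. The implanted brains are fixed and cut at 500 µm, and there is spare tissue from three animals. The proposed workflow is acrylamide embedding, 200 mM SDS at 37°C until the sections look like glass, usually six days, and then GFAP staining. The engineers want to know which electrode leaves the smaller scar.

My volume will be a count of GFAP-positive voxels, so anything that suppresses interior labeling will make an electrode look gentler. Six days in SDS could do that. Sections like these tend to label best after a day or two, and a third day already costs depth, presumably through damaged epitopes. I could have glassy tissue, normal DAPI and a handsome surface while missing much of the scar.

That timing comes from a narrow set of antibodies, and labs don't all agree. I need GFAP's own depth profile before committing the implants.

I'll embed matched spare regions from all three mice in 4% acrylamide, omitting paraformaldehyde from the gel because it impairs GFAP staining. Clearing time will be my only variable, at one, two or three days. The bath will be 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite at pH 8.5–9 and 37°C.

Afterward, everything gets a day in PBS with 0.2% Triton X-100 and one hour in the same solution at 50°C. I'll use directly labeled antibody at 5 µg/mL for 22 hours at room temperature. That is deliberately brief, so poor penetration will show.

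Then I'll collect complete stacks under one set of acquisition settings, draw a GFAP mask for each plane, and compute the inside mean less the outside mean. I want the condition where this falls to half-maximum furthest from the surface. I'll distrust a flat but faint curve, since fewer surviving epitopes would also soak up less antibody. I won't rank by stained area, because GFAP is patchy.

With the time chosen, I'll stain one scar-containing section for three days and inspect its center, since dense GFAP could deplete the antibody. If it passes, both electrode groups get that treatment. Only then will I apply a common threshold and multiply scar voxels by voxel volume.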